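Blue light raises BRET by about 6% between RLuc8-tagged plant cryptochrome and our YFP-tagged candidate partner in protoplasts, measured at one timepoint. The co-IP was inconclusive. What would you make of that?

I'd call it a lead worth following, but not yet evidence of binding. Real interactions can give a 6% change, but so can artefacts. The co-IP says little either way, because light-dependent complexes often dissociate during extraction.

My first concern is the donor. With coelenterazine-h, light near 440 nm can dim RLuc8 for up to about two minutes, and losing 6% from the donor channel alone would explain your result. Protoplasts may differ, so illuminate RLuc8 and YFP controls lacking cryptochrome, with substrate present, and check both raw channels. If the donor dips, try brief 490 nm pulses, confirming activation with a known partner, or read after recovery.

Chlorophyll afterglow can also leak into the YFP channel, especially through a long-pass filter. Illuminate untransfected protoplasts and read them identically. If they glow, use a band-pass filter and subtract that background. Next is ratio drift as the substrate decays, so compare against dark wells matched for time since addition.

The most informative experiment is a time course on three independent preparations. Dark-adapt the cells, handle them under dim red light, record a baseline, pulse, and follow for 20 to 30 minutes. Include donor-only cells, an unrelated YFP fusion in the same compartment, a known partner and a light-insensitive cryptochrome (CIB1 and D387A, respectively, for Arabidopsis CRY2). A real response should rise promptly and relax in darkness, but donor dimming mimics that, so it must also disappear with the mutant.

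If that holds, titrate the acceptor against fixed donor and look for saturation, since cryptochrome clustering can change bystander BRET. Then confirm by yeast two-hybrid in blue light versus darkness, or repeat the co-IP with crosslinking or blue light throughout.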